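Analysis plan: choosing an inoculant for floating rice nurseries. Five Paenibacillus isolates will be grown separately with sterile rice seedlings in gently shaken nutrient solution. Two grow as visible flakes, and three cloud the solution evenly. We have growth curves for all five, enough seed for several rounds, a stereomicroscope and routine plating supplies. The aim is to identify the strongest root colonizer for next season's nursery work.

Above all, we will measure how well each isolate spreads from a colonized seedling to a sterile one, alongside the ordinary root count. Flaking isolates may build thick biofilms that mostly shear off in a rinse, so washed roots alone could eliminate our best candidate. Washing until the flakes vanish would enlarge that error.

1. We will colonize two sets of at least six matched seedlings per isolate for 48 hours, plus spares for photography.
2. Every seedling will receive two slow dips in fresh medium, whatever remains attached. Spares will be photographed in their wells and after dipping.
3. The first set will be harvested for direct counts.
4. Each intact seedling in the second set will go into fresh medium beside a sterile recipient, with their identities recorded and no other inoculum. After 48 hours at about 90 rpm, the recipient will be dipped and harvested.
5. Each harvested root will be measured and vortexed with glass sand in 1 mL of saline for five minutes. We will check microscopically for remaining clumps and chains, which depress counts, before plating dilutions.
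6. Colony-forming units (CFU) per mm will equal colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm).

Mean log CFU/mm will be ranked separately for each assay. A shared leader will be selected. If the rankings conflict and photographs show heavy shedding, direct counts will be reported as lower bounds and recipient counts will carry more weight. If little is shed, direct counts may suffice.

Recipient counts reflect donor load, dispersal, attachment and growth together, and also suffer rinsing losses. No correction factor exists. Support for this approach comes from one hydroponic Bacillus lineage, so our photographs must establish whether it applies to Paenibacillus. Soil persistence and plant benefit will need pot tests.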